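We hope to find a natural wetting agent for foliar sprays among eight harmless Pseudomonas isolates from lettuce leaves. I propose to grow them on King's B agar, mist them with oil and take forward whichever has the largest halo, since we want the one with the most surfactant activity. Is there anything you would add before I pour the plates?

Choosing the largest halo is customary, but it can overlook the most active colony extract. That happens with S. aureus and S. epidermidis on 1.5% tryptic soy agar. It remains unproven for your pseudomonads, so start by checking extracts against halos. Using three cultures per isolate, rinse unsprayed colonies and vortex each for 10 seconds in 500 µL of sterile water. Give 20 µL drops one minute on Parafilm M, alongside water and 1% SDS, and see which spreads widest. If the assays clearly favour different isolates, advance both, noting which assay chose each.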